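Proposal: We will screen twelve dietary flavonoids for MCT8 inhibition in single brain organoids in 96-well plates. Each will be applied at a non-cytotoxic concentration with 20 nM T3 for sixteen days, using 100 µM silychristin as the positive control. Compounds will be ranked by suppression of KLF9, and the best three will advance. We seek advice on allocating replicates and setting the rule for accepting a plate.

Review: Toxicity is the standard objection to a long screen, and your choice of concentrations addresses it. My concern is that the ranking assumes which way an indirect marker will move. When a marker lies several steps beyond the target, its direction has to be established with known inhibitors. Otherwise, replication may only make a wrong ranking more precise.

KLF9 is such a marker for transport. With chronic T3 in brain organoids, silychristin can raise it, as can the deiodinase inhibitor iopanoic acid. The evidence is limited to high doses in one laboratory, and there is no explanation yet. Still, your positive control would probably fail on good plates, and flavonoids that behave like it would rank last.

Suppression should therefore not define a hit. Spend the replicates on a T3 ELISA of medium taken 48 hours after the last complete change. Each plate needs vehicle, T3-only and organoid-free T3 wells, plus silychristin and 30 µM iopanoic acid, each with T3. Calculate depletion as 1 − (T3 with organoid / T3 without), and accept plates on which silychristin clearly reduces it. Use pilot batches of your line to choose cutoffs and well numbers. Rank compounds by reduced depletion, then retest the leaders by LC-MS/MS with six to ten organoids in 4 mL. Advance as likely transport inhibitors those that leave the balance of 3,3′-T2 and 3′-T1 unchanged, since a strong shift towards T2 points to deiodinase inhibition.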